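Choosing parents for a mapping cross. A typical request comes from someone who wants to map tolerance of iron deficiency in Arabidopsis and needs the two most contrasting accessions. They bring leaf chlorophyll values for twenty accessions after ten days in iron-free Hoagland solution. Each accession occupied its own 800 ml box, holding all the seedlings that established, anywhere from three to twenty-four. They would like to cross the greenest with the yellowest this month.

Repeat the ranking at equal, low density before choosing parents. Iron starvation induces transporters that also admit manganese and zinc, which appear to worsen yellowing. Crowded plants accumulate less of both, so the greenest accession may simply have germinated best.

1. Work out each metal's supply per plant as concentration × volume ÷ plant number. Here it varies eightfold, which could distort the ranking.
2. Pilot several densities and choose by measured chlorophyll. The evidence rests on one accession under short days, and other effects of crowding may contribute.
3. Give every accession and treatment the same volume per plant. Expect the strongest symptoms at 400 ml each and clear ones at 100 ml. Larger volumes are untested. Replicate with extra boxes, since extra plants reduce each one's share.
4. Leave out only iron. Keep manganese and zinc at normal Hoagland strength, because diluting both relieves chlorosis.
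5. Supply enough sulphate, because sulphur starvation can dampen the iron-uptake response and the yellowing.
6. Renew all boxes on one schedule, since the effect of renewal is unknown. Skipping changes to exhaust iron may also run down manganese and zinc.
7. Grow iron-supplied controls at the same density, so that naturally pale accessions are not mistaken for sensitive ones.
8. Punch discs from young leaves formed during treatment, where deficiency shows, and extract them in pure acetone in darkness to protect the pigment. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance at that wavelength in nanometres. Multiply by extract volume in ml and divide by disc area.
9. Where yellowing is weak, check density and leaf manganese, zinc and iron before suspecting contamination. Greener leaves need not hold more iron.

Cross the accessions that still differ most in chlorophyll retained relative to their own controls.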